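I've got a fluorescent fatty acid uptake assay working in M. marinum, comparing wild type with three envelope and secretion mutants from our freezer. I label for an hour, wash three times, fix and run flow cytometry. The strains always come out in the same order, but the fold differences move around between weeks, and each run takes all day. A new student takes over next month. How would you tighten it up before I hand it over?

A consistent ranking suggests the assay is sound, so I'd mainly standardise the inputs. Start cultures from single-use frozen aliquots, harvest at OD600 0.6 to 0.8, and label equal densities. Aliquot one probe lot and fix the albumin and detergent concentrations, since both change how much fatty acid is available.

Run one time course to check that an hour is within the linear range. Keep cytometer settings and singlet gates fixed, check them with beads, and report background-subtracted medians relative to that day's wild type, analysing log ratios across three independent runs.

To shorten the day, label and wash in deep-well plates, and acquire the next morning once you've confirmed the fixed signal holds overnight. Then have the student run your written protocol alongside you on split cultures, and record the expected ranges.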